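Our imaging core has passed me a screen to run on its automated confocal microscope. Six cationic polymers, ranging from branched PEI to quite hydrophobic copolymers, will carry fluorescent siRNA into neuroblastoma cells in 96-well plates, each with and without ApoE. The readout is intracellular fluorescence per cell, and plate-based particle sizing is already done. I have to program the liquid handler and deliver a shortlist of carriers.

I should have the robot dispense ApoE directly onto the polyplexes, with no polysorbate 80 step beforehand. That familiar way of fixing ApoE to solid nanoparticles can shut down polyplex entry, and a microscope will see the same loss as a cytometer. I might then blame ApoE for a plate of dark wells. Quality checks would mislead me, since inactive particles can have respectable size and charge and carry additional protein.

The program will mix polymer into siRNA in 10 mM HEPES (pH 7.2), pause 30 minutes, add ApoE to 12.5 µg/mL and hold for 60 minutes at ambient temperature. Paired wells get the same volume of buffer in place of protein, and every plate gets free siRNA controls.

After a day without serum, I will image live cells, having checked that trypan blue quenches our dye at the surface. Internal signal will set the shortlist, and knockdown will confirm it.

The hydrophobic candidates should gain most and PEI only a little. Evidence for a general trend is thin, so each polymer's own pair must settle it.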